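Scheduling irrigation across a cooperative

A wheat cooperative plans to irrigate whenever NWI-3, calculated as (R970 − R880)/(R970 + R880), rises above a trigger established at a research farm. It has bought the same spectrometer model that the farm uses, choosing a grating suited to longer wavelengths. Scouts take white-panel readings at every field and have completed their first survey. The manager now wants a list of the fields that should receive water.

A trigger belongs to the optical configuration that produced it. Changing mirrors or gratings can displace the index in ways a white panel leaves uncorrected. Reading R970 about 2% too high raises NWI-3 by approximately 0.01 and prompts early watering, while the opposite error delays it. Repeat scans expose neither problem. Because field evidence is scant, the displacement must be determined locally.

The essential step is to operate the farm's and the cooperative's instruments side by side, viewing each canopy at the same instant. Cover the full working range on both sides of the trigger, with a common height, field of view, panel, and smoothing.

Graph the differences, farm minus cooperative, against the pair means. Where they are steady, add their average to every survey value. Where they trend, convert by Deming regression, which allows error in both instruments. Confirm on other fields, preferably another day, that the remaining differences average near zero.

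Only then apply the trigger. Fields lying within the combined measurement and calibration uncertainty of it need an independent check, such as leaf water potential.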